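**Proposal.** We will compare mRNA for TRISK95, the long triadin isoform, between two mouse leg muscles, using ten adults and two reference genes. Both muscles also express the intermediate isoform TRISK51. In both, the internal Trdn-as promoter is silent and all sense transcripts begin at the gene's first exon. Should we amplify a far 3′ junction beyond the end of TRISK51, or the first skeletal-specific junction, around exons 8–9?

**Review.** The first option identifies a transcript by its tail, and any such shorthand overcounts when another product shares the feature. That is a real concern in mouse heart, where the Trdn-as promoter also drives a sense RNA that splices onto the distal exons and passes for the long isoform.

The error requires transcription to start inside the gene, however, and in these muscles it does not. Distal primers therefore remain suitable, whereas the earlier junction would pool TRISK51 with your target. Choose the far 3′ pair, determine its efficiency with the usual standard curve, and normalise to your reference genes as proposed.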